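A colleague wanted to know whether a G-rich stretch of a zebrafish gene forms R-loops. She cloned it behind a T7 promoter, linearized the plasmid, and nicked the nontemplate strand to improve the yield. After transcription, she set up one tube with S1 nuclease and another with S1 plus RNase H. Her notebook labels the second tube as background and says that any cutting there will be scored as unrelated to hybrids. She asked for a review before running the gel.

Most people would also use RNase H as the negative control, but here it may increase cutting. The nick frees the displaced strand to fold on itself, apparently into hairpins, so removing the RNA can leave the template bare for S1. She should keep both enzymes together and look for a sharp fragment ending at the nick, plus a smear of downstream fragments. These support R-loop formation if they fade without the nick, transcription or either enzyme. The evidence covers only one region, so she needs those controls for hers.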